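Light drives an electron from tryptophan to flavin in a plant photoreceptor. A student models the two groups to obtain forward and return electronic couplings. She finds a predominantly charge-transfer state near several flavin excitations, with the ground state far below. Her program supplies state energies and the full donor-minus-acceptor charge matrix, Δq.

**Which coupling is most at risk if she takes two states at a time?**

The return coupling is, since it can be inflated 30- to 100-fold, against at most about threefold up or down for forward transfer. In |V| = |ΔE Δq₁₂| / √[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²], a big gap magnifies whatever flavin excitations contribute to Δq₁₂. That is the likely mechanism, and predominantly charge-transfer character is no guarantee against it.

**What should she calculate instead?**

She should apply multistate fragment charge difference, diagonalizing Δq across the ground state and all low-lying states, bright flavin states included. Eigenvalues close to 0 define a neutral subspace, and those close to ±2 define charge transfer. She then rewrites the Hamiltonian in this basis, rediagonalizes within subspaces, and takes the elements linking them as couplings.

**How can she tell whether it matters for her protein?**

She must test it, because laboratories' findings are mixed and these magnitudes may not transfer. She should add states until the return coupling converges, then compare it with the pairwise value. They should agree if neither state mixes appreciably with others.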